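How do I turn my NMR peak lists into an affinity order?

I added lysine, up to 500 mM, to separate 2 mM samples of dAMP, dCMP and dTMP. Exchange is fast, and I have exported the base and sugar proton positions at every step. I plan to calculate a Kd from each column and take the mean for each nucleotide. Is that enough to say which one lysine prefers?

No, because small or nearly linear shifts can give extreme constants that dominate a mean and flip your order.

Use the separate fits as diagnostics. Fit δ = δ₀ + Δδmax·L/(Kd + L), where L is the concentration of lysine, present in excess. Then plot log Kd against each proton's largest observed shift change. Straight titration curves cannot be ranked.

If the large, saturating shifts agree, fit that nucleotide's columns simultaneously with one Kd, giving each its own δ₀ and Δδmax. This favors your most reliable signals. Rank those shared values, with bootstrap intervals and the per-proton spread beside them.

If those shifts conflict, check reference drift, pH and metal binding, especially for protons near the phosphate. Should the disagreement persist, list apparent constants proton by proton.

Now delete each column in turn and rerank. Claim a preference only if it survives every deletion. Otherwise, call it probe-dependent and name the proton. Pooling hasn't been validated for amino acid–nucleotide binding, so back up any important conclusion with another technique.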